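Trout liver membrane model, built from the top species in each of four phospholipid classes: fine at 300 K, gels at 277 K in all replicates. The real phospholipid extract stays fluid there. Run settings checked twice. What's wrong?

Most likely your species selection made the model too saturated and uniform. Taking the top species per class can drop the many minor polyunsaturated and shorter lipids that keep trout membranes fluid. Compare double bonds per chain and the saturated chain fraction against the whole extract, then restore the balance with species such as 16:0/22:6 PC and 18:1/22:6 PE. Getting below 50% requires some lipids with no saturated chain. Look especially for POPE or saturated sphingomyelin, which both melt well above 277 K.

If it still orders and contains 18:1 Δ11, try Δ9, since kinks nearer mid-chain disrupt packing more. This may not hold for trout lipids, so check that area and tail order change smoothly down to 277 K.

Otherwise, suspect the force field, since lipid parameters are mostly validated warmer and can overestimate melting temperatures. Run pure POPC at 277 K for as long as your mixture took to gel. It melts near 271 K, so gelling points to the parameters. In that case, try another force field, or simulate just above your model's transition and report the offset.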